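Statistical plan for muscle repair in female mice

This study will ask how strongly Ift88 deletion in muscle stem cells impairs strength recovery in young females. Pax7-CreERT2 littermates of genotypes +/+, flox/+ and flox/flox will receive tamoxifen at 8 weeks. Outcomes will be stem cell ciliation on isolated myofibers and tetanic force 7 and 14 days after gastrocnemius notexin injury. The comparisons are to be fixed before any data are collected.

The primary comparison will be flox/flox against tamoxifen-treated, Cre-positive +/+ mice. Heterozygotes will not be counted as controls by default. In young males under this protocol, they are intermediate in both ciliation and regained force, so adding them to the controls dilutes the knockout effect. Whether females manage with one copy is an open question, which we will examine as follows.

Uninjured fibers from at least four females per genotype will be stained for PAX7 and detyrosinated tubulin. A blinded scorer will produce one ciliated fraction for each mouse, and marked loss in knockouts relative to +/+ will confirm deletion. Force on each test day will be normalized to the same animal's pre-injury measurement. For both outcomes, we will estimate the difference between flox/+ and +/+ with a confidence interval.

A secondary, pooled analysis will be allowed only if heterozygotes closely match +/+ on both outcomes while knockouts lose cilia. A nonsignificant difference with a wide interval will not qualify. If heterozygotes are lower, or the estimates are imprecise, they will remain a separate group.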